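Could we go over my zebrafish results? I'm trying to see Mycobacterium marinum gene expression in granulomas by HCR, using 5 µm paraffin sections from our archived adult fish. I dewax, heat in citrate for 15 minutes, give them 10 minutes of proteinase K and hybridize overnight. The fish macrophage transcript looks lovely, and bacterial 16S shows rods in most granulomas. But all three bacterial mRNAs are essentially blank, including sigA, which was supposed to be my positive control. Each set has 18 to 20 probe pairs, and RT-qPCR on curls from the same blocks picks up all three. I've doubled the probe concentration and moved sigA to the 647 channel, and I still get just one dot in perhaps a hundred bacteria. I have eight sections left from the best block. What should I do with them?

Save them while you work on permeabilization. Your pretreatment barely opens the capsule and mycolic acid layer, probably admitting enough probe for abundant 16S but too little for scarce mRNA. Lysozyme alone is unlikely to fix that. Crosslinking and fragmentation add losses, and your rare dots may be background.

After rehydration, open the envelope from the outside in. Use 100 µl treatments with 200 U SUPERase·In, at 37°C unless stated:

1. Amylase (1 µg/ml) and pullulanase (1:1000), pH 5, 1 hour.
2. 1% SDS, 15 minutes, room temperature.
3. Proteinase K (10 µg/ml), pH 7, 10 minutes.
4. Achromopeptidase (30 U), pH 8.5, 40 minutes.
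5. 0.2 M HCl, 2.5 minutes.
6. Trehalose dimycolate hydrolase (1 mg/ml) and lysin B (1.5 mg/ml) in 50 mM Tris, pH 8, 100 mM NaCl, 25 mM MgCl₂, 2 hours. Express these esterases in E. coli and purify beforehand.
7. Lysozyme (10 mg/ml), pH 7, 1 hour.
8. Tris-EDTA, 95°C, 15 minutes. Cool gradually, wash and prehybridize.

This M. tuberculosis method may not work everywhere and is untested in M. marinum. First compare it with your pretreatment, probing sigA in freshly fixed log-phase cells and a paraffin-embedded pellet.

- If fresh cells stay blank, suspect access or the probes.
- If only the pellet fails, move to briefly fixed cryosections.
- If both work, try a lesser block, expanding to 30 or more pairs where length allows.

Only then use the eight: two for sigA, one for irrelevant probes, one for RNase and two for your targets, leaving two spare. Include 16S and compare signal per bacterial area against the controls. Meanwhile, store them cold and desiccated, still in wax.

If archival tissue stays blank, map granulomas on one section with 16S and the macrophage probe, then microdissect the other seven for RT-qPCR with short amplicons.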